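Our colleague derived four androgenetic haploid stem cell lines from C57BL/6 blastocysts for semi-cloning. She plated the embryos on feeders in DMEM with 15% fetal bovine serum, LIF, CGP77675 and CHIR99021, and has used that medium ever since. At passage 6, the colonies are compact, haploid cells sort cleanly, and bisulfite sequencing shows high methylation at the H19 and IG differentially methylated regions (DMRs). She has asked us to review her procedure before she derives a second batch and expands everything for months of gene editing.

Withdraw serum after the first one or two passages, and keep both inhibitors and LIF throughout. Her early results are what serum cultures normally show. With continued passage, however, both DMRs tend to lose methylation and fewer pups are born. Leaving serum out at plating gives outgrowths that fail to passage, while leaving the inhibitors out yields fewer lines.

The second batch should run as follows.

1. Supplement both media with 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin, and always use fibroblast feeders.
2. Plate zona-free blastocysts in DMEM with 15% serum and standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After passage one or two, change permanently to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Sort regularly for haploid cells.
4. Bisulfite-sequence both DMRs at early and late passages. Replace depleted lines, because global methylation can recover while imprints remain lost.
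5. Retest every edited or single-cell clone, since even good lines are mixtures. Inject only clones highly methylated at both regions, and do not reject them for passage number alone. Such cells need no DMR deletions.
6. Deliver pups by caesarean section, because natural births hide the growth-retarded pups that signal imprint loss.

It is reasonable to move her four existing lines to the second medium now, but they have passed the recommended switching point and must be retested before editing.

This advice rests on a few C57BL/6 and hybrid lines followed to about passage 60. Serum is the likely cause of erosion, although the switch also changes the basal medium and supplements. Her own late-passage assays will show whether it holds for her cells. Rasgrf1 methylation can still be lost and needs a separate assay if it matters to her project.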